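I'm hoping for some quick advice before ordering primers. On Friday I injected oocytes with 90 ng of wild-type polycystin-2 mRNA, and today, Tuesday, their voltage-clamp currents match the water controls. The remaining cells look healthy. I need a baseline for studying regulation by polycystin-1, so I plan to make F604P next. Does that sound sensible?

Keep those oocytes and record again on Friday, day 7. At 90 ng, wild type alone can be undetectable through day 5 yet measurable after a week. F604P could give you the opposite answer, because polycystin-1 with a kappa signal peptide lowers its inward current while boosting wild type's.

Use buffered 100 mM NaCl without added calcium, alongside equally old water controls. This timing comes from just one laboratory, and ageing cells can leak, so confirm in your next batch that co-injecting dominant-negative D643K at 1:1 suppresses the signal.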